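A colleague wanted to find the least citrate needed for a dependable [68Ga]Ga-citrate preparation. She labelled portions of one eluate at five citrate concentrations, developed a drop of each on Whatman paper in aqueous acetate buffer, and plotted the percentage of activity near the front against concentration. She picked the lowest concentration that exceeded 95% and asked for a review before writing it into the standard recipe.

Free gallium can appear in two places on paper developed in aqueous acetate, near Rf 0.2 and near 0.95. The second is also where gallium citrate runs. Her curve may therefore be too high, especially where labelling is incomplete. If half the free gallium travelled, a preparation of 92% purity would read 96%, and she would choose too little citrate. The real fraction is unknown, so the series needs repeating on iTLC-SG, which holds free gallium near 0.1 and lets product reach about 0.9.

1. She should make the mobile phase from 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water.
2. She should run eluate and product on separate iTLC-SG strips. Eluate must show a single peak near the origin and an empty product region. Findings on splitting are mixed across laboratories, so running eluate on her old paper too will show whether it happens with her materials.
3. For every concentration, she should apply a few microlitres and develop about 8–10 cm, exactly as for the controls.
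4. She should set the boundary on the baseline between the control peaks, around Rf 0.5.
5. After background and decay correction, she should calculate purity as 100 × product counts / whole-strip counts.
6. She should run each preparation on another iTLC-SG strip in acid-citrate-dextrose solution A. Both soluble forms move to the front, so 100 × origin counts / whole-strip counts gives colloid alone. That colloid already lies at the acetate strip's origin and needs no further subtraction.

If the acetate controls fail, she can try iTLC-SG in methanol/acetic acid (9:1) and repeat them. If she tests recovery by adding eluate to product, spare citrate may bind the added gallium, so low recovery need not indicate bad separation.

She can then redraw the curve and choose the lowest concentration that consistently exceeds 95%.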